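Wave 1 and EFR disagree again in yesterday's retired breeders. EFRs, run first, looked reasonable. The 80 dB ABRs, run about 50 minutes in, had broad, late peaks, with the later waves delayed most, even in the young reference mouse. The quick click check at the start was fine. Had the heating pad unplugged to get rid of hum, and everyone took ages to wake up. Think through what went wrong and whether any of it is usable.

The mice almost certainly got cold. Cooling slows conduction and synaptic transmission, so delays accumulate in later waves, and it prolongs anesthesia. The normal opening clicks and affected young reference argue against age. Excess anesthetic may have contributed, so I'll check the top-up log.

The opening clicks are usable. The EFRs are provisional, since mice cool within minutes, and I'll compare early and late blocks for amplitude and phase drift. The 80 dB ABRs should be excluded, as neither a correction nor normalizing to the young mouse will rescue them. Yesterday's disagreement therefore says nothing about synapses, and I should check whether the earlier mismatches were also unheated.

After a few days' recovery, I'll repeat the session:

1. I'll hold rectal temperature near 37 °C from induction, log it for every run and keep warming through recovery.
2. For the hum, I'll braid the leads, match impedances, use one ground and move the controller outside the booth. Failing that, a circulating water or isothermal pad will do.
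3. I'll alternate EFR and ABR order between mice and repeat the click at the end, treating a wave 1 shift beyond roughly 0.1 to 0.2 ms as a warning.

If latencies hold and the measures still disagree, I'll check that frequencies and levels match, and use modulation near 1 kHz to favor the auditory nerve.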